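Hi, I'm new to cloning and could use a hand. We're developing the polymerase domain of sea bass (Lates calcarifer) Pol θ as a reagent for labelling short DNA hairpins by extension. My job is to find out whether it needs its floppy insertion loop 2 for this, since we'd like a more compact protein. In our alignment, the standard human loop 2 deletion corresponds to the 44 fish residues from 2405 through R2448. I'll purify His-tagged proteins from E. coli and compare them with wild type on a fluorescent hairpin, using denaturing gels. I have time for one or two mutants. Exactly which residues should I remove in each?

A deletion only tells you about a loop if the rest of the enzyme stays intact. Copying the human boundaries is a sensible starting point, but a standard deletion is not necessarily confined to the floppy part, so we should look at what lies at each end.

The last residue, R2448, is the one that concerns me. In this polymerase family, the chain leaving the insertion returns to the palm, the catalytic core, through a short conserved stretch containing an arginine. In Pol θ, an arginine at this position helps grip the primer backbone. Your alignment suggests that R2448 is that residue, although I am inferring this without seeing the sequence. Removing all 44 residues could therefore kill extension by damaging the core, and you would wrongly conclude that the loop is needed.

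Keeping only the arginine may not be enough, since the residues just before it help hold it in place. Ending the deletion at 2439 keeps nine residues and still removes 35, so you sacrifice very little compactness. The starting point is less worrying, because the standard boundary leaves several residues after the conserved primer contact on that side. Those should provide slack for joining the ends.

The rest of your plan suits the question. The His tag is shared with wild type, and denaturing gels show hairpin extension directly. Your second mutant can be the full deletion. If both work, you have the smaller reagent. If only the shorter deletion works, the floppy portion is dispensable and its boundary matters. If neither works, the loop may be needed, although misfolding could look the same.

Make Δ2405–2439 as your main mutant, keeping residues 2440 through R2448, and make Δ2405–2448 as the comparison. Do not conclude that loop 2 is required from failure of the longer deletion alone. I am fairly confident that preserving R2448 matters, but less sure of the exact best endpoint.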